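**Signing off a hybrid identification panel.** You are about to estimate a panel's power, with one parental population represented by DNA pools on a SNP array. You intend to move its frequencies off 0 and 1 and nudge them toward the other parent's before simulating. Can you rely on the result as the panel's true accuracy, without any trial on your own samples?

No. Pooling can inflate Fst, and the adjustment lowers it, but nobody has established that it predicts real accuracy better.

Type one or two pools' members individually and calculate panel Fst both ways against the same population. Skip the adjustment if pooled Fst is no higher. Otherwise, aim to remove at least the gap, or about 7% of Fst if you cannot check.

Accept a panel that passes unadjusted, after any adjustment, and in populations unused for marker selection. If it passes only unadjusted, genotype the parental samples individually and reassess.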